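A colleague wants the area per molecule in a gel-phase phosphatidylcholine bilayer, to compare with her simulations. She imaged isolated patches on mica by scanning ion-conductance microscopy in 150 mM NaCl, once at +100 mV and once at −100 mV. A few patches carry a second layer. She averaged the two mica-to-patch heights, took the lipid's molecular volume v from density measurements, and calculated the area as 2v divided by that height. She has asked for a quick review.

The area formula is fine, but the height going into it is probably much too large. The pipette stands farthest from nearly neutral surfaces, such as this lipid, and comes closer to strongly charged ones of either sign, such as mica. Reversing the bias roughly mirrors that dependence, so the average keeps the error. The patches can appear several nanometres too thick, which could nearly halve her area per molecule.

The remedy is already in her images. She should level on the first bilayer and measure the step up to the second, where identical charges give identical standoffs. That step should vanish when she subtracts the +100 mV image from the −100 mV image. If it does, she can use it as t in A = 2v/t. Any water between the layers is included, and an uncertainty approaching a nanometre should be carried into A.

If the stacks are too small, she should use atomic force microscopy at about 100 pN. The difference between her two original heights is worth keeping, since it measures the lipid's charge contrast with mica.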